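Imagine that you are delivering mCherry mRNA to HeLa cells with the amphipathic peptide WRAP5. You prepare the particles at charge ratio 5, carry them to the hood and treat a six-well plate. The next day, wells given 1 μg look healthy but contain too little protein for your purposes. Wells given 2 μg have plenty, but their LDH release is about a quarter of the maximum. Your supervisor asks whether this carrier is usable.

A quick verdict of "too toxic at the useful dose" would treat a property of fresh particles as a property of the recipe. The age of the mixture matters too. After 30 to 90 days in the refrigerator, the same composition can release very little LDH while still delivering well. Excess free peptide is the likely culprit, and it may dwindle during storage, but that mechanism is unproven.

So, before answering, make a batch with 3 nmol of WRAP5 per microgram of mRNA and leave it at 4 °C for a month. The components must be stored together. Hold some of each back, with the mRNA frozen, to make a fresh control on the day.

Put both preparations on one plate and calculate toxicity as 100 × (treated − untreated) ÷ (fully lysed − untreated). Run the lysates on a single blot, because separately normalized blots cannot establish equal potency. Choose the older batch if it is gentler and makes enough mCherry. With so little evidence available, only your own plate can tell you how much you gain.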